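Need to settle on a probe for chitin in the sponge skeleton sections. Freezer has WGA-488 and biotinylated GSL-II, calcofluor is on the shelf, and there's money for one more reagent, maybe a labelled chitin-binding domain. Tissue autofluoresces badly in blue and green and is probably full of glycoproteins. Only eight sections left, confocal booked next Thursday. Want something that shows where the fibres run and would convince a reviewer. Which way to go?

Buy the chitin-binding domain with a far-red label such as Alexa Fluor 647. It is the most selective of these probes and moves you away from the autofluorescence. WGA also binds glycoproteins, GSL-II sees terminal GlcNAc rather than the length of a chain, and calcofluor stains other glucans and emits in your bad blue channel. Check delivery today, and that the probe comes already labelled.

What will persuade a reviewer is loss of staining after chitinase, so borrow some if the budget is spent. I'd divide the sections this way:

- Use two for a pilot before Thursday, one untreated and one mildly alkali-treated, since protein can mask sponge chitin. Check their far-red background before staining.
- Use three for the main images, with whichever preparation worked.
- Use an adjacent pair for chitinase and buffer alone. Start around 1 mg/mL at pH 6 for 24 to 48 hours, at the enzyme's recommended temperature.
- Keep one spare.

Block with 1% BSA, stain overnight at 4 °C at the supplier's dilution or roughly 10 µg/mL, and wash three times in PBS. For unmasking, try 0.1 to 0.5 M NaOH for an hour at 37 °C, then rinse to neutrality. Alkali can lift sections, so use adhesive slides and practise on skeleton scraps if you have any. Shrimp chitin flakes will check both probe and enzyme without costing a section.

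Collect z-stacks with 633 or 640 nm excitation, keeping settings identical for the digestion pair. Record the green autofluorescence too, as it shows the anatomy around the fibres for free.

If only a biotinylated domain can arrive in time, use it with borrowed far-red streptavidin, a biotin block and a streptavidin-only control. Failing that, buy far-red WGA, which will lean more heavily on the digestion control. If this is the first report of chitin in your species, add FTIR or Raman on alkali-cleaned skeleton.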